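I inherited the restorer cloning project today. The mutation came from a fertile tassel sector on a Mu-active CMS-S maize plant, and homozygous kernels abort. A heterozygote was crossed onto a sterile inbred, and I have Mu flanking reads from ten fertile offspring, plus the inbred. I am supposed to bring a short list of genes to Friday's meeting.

My first instinct is to intersect the ten lists. But what does fertility prove? Only restored pollen could sire these plants, and knocking out any of many genes restores it. A grain with a fresh mutation succeeds without my restorer, and its offspring would erase the right gene from the intersection at any read depth.

The exception rate is poorly known. If I assume 5%, I lose the gene with probability 1 − 0.95^10, about 40%. Allowing one absence retains it about 91% of the time, and allowing two, about 99%. I will therefore require eight of ten, after subtracting the inbred's insertions. About 5% of unlinked heterozygous paternal insertions will also pass, which is manageable.

I will rank by concordance but keep near misses, even beside perfect matches. Next I will genotype a larger family, revise my rate, and cross PCR-confirmed noncarriers with CMS-S carriers. Normal kernels mean another restorer, while about half defective kernels count against my candidate. Recombinants and independent alleles must then settle the gene.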